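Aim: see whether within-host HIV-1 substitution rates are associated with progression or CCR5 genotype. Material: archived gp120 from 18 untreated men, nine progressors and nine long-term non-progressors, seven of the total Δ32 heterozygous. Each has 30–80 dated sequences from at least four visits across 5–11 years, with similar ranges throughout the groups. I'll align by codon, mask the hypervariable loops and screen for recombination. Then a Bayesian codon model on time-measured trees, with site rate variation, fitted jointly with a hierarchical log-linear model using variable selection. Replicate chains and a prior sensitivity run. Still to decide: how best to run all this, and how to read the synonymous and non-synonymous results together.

Sampling depth and span vary between men, and short spans can inflate apparent rates because transient mutations have not yet been purged. To create a group difference, though, sampling would have to track progression or genotype, and the ranges are similar throughout. Everyone has at least five years and four visits, and the hierarchy gives less weight to less precise estimates. The comparison can go ahead as designed.

Run it in BEAST with BEAGLE, giving each man his own tip-dated tree, with progression and Δ32 as joint predictors and patient random effects. Combine chains once they agree and effective sample sizes exceed about 200. Report inclusion Bayes factors and conditional rate ratios with credible intervals.

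Read absolute synonymous and non-synonymous rates before dN/dS. A proportional shift in both suggests a difference in generation time or mutation rate. A non-synonymous shift alone suggests altered selection, such as antibody escape. A synonymous shift alone points towards replication, even though dN/dS moves. With 18 men, weak support leaves modest effects open.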